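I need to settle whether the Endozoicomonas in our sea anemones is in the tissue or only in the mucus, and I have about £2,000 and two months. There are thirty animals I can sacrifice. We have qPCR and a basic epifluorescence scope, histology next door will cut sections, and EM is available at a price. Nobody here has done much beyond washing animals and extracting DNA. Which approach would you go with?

I'd use FISH on sections, because washing and qPCR can't distinguish tissue residents from stubborn mucus. Endozoicomonas often forms dense aggregates, especially in tentacles, that your scope should resolve.

Start with four animals to get it working, then examine twelve and reserve the rest. Relax them in equal parts seawater and 0.37 M magnesium chloride, and take a tentacle for qPCR to pick the best colonised. Fix half of each animal overnight in 4% paraformaldehyde at 4°C, and half, unrinsed, in Carnoy's to preserve the mucus. Request 5 µm serial paraffin sections on charged slides, with some stained by H&E to find aggregates.

Order a published Endozoicomonas probe, checked against your strain's 16S, plus EUB338 for general bacteria and NON338 as the negative control. Hybridise at 5 ng/µl for three hours at 46°C with the published formamide concentration, wash at 48°C and counterstain with DAPI. Look at unstained sections before choosing dyes, since anemones autofluoresce strongly. Cy5 is usually best if your filters and camera allow it. Budget roughly £1,200.

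Labelled aggregates within the epithelium in several animals, with NON338 blank on adjacent sections, would settle it. If background swamps the signal, switch to chromogenic detection or buy some confocal time. EM can't identify the genus, so save it for asking whether the bacteria are inside host cells.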